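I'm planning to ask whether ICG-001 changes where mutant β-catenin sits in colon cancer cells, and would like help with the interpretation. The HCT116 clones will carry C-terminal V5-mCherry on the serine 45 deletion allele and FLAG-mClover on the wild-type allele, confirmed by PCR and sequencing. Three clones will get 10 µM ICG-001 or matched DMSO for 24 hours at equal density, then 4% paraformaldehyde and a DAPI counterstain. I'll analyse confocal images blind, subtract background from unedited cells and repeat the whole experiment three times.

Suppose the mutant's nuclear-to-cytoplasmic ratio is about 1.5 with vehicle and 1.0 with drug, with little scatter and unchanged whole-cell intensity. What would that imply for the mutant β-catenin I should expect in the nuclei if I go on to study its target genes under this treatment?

Your inference depends on mCherry faithfully following the mutant protein, so I'd consider the tag first. β-catenin's C-terminus recruits coactivators, including CBP, the target of ICG-001, and a bulky fusion could alter those contacts. To mislead you, though, it would have to create a drug response that the native protein lacks. The armadillo repeats that bind TCF, APC and cadherin remain intact, C-terminal fusions generally retain function, and the same tag is present in both arms at endogenous expression. A modest effect on the absolute ratio is plausible, but an invented shift across three clones is unlikely.

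Free mCherry released by cleavage could also pull the ratio towards one without changing total intensity. However, the drug would have to cause extensive cleavage, and there is no particular reason to expect that in attached cells with intact nuclei.

The size of the change needs a little care, because the cytoplasm gains what the nucleus loses. If the nucleus occupies roughly 30 to 50% of the cell volume, and compartment volumes and the junctional pool stay similar, its share of the non-junctional protein falls from about 39 to 30% at one end of that range, or from 60 to 50% at the other. The nuclear loss is therefore smaller than the one-third fall in the ratio.

I would read your result as real redistribution and expect less mutant β-catenin in the treated nuclei, by roughly a fifth, with total protein about unchanged. Plenty will remain, since a ratio of 1.0 means similar nuclear and cytoplasmic concentrations. Your measured nuclear intensities will refine that estimate. Lower expression of CBP-dependent targets is a reasonable expectation, but it needn't be proportional to the nuclear loss, because ICG-001 also impedes the remaining β-catenin's interaction with CBP.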